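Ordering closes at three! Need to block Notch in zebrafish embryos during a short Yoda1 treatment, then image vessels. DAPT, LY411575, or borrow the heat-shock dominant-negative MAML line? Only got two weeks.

Order LY411575. It is much more potent than DAPT in embryos, avoids DAPT's precipitation problems, and works in your existing vessel reporter. Check that it ships this week.

Make a 10 mM stock in DMSO and pilot 1, 5 and 10 µM on dechorionated embryos. Pretreat for two to three hours so existing cleaved Notch can decay, then keep it present with Yoda1. If your vessels allow, start after 24 hpf to limit somite and early arterial defects.

Run vehicle, each drug alone and both together, with 15 to 20 embryos each and matched DMSO at 0.5% or less. Use the lowest dose that clearly reduces a Notch target such as her4 by qPCR, since GFP reporters fade too slowly. Check heartbeat and circulation, because altered flow also changes vessels. Pilot in week one, then repeat across three clutches in week two.

DAPT at 50 to 100 µM is a good fallback if delivery is slow and a neighbour has some. Dominant-negative MAML is more specific to Notch transcription, but only fits your deadline if breeding adults are ready to cross to your reporter, with heat-shocked negative siblings as controls.

Set up crosses ahead of delivery so embryos are waiting.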